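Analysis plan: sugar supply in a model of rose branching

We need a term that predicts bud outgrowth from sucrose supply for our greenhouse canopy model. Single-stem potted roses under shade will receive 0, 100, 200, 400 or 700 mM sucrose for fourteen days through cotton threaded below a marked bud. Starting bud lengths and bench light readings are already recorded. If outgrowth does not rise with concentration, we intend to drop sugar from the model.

That decision requires a change in delivery. At 300 mM and above, sucrose can crystallize along cotton even when it is protected from drying. Our highest treatments would fall short by an unknown amount, and we could drop sugar without having tested it. We will retain these doses and supply them through the rachis, the leaf's central stalk.

**Delivery.** For 400 and 700 mM (137 and 240 g/L), we will support a filled 1.5 mL tube beside the leaf at the marked node, remove all but the two leaflets nearest the stem, and immediately immerse the freshly cut rachis tip. Refills will keep it submerged. On day seven, we will trim 0.5 cm and reimmerse it at once, doing so earlier if the tube loses no more weight than an evaporation blank. Doses up to 200 mM will stay on wicks, passed through a 0.5 mm hole about 5 mm below the node and inspected for crystals.

**Controls.** Each route will have mannitol controls of matching osmolarity. Wick-fed benzylaminopurine at 50–500 µM will test whether the buds can grow.

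**Verification.** Additional plants will receive 3% of their sucrose as ¹³C-sucrose. On days four and eight, we will sample the bud's internode and both neighbors, calculate δ¹³C (‰) = (R/0.0112372 − 1) × 1000 from the ¹³C:¹²C ratio R, and compare with water-fed plants. Any claim of import into buds will require bud samples. We will add a day-fourteen harvest because second-week delivery is unconfirmed and the method rests on one cultivar.

**Modeling.** We will analyze each route against its own controls and fit no pooled curve, since the wounds differ. Sugar will be judged insufficient for outgrowth only if stems are enriched, the positive control grows, and sucrose performs no better than mannitol. That judgment will apply only at the tested light level.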